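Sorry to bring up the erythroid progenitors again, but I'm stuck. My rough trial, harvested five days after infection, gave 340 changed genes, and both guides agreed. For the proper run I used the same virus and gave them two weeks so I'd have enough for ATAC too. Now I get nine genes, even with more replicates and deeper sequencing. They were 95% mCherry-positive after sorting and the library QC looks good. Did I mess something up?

Probably not. I suspect the longer culture, since a strong day-five response in an edited pool can fade within days. The possible reasons, in order:

1. Knockout cells were outgrown by unedited or in-frame cells, which are still mCherry-positive. Sequence the cut site from both harvests, or inspect your RNA-seq reads there. Fewer frameshifts at two weeks would support it.
2. The cultures differentiated, leaving the stage where your gene matters. Compare GYPA, KIT and globin expression between the runs' controls.
3. The cells compensated, which is likelier if frameshifts persist and maturation matches.

For all three, go back to day five and infect more cells. Fading isn't universal, so check by qPCR that a few trial hits return before sequencing. ATAC needs only about 50,000 cells per replicate, so split one harvest between both assays and genotyping. If numbers are tight, expand before infecting. A confirmed dropout is itself a useful growth phenotype.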